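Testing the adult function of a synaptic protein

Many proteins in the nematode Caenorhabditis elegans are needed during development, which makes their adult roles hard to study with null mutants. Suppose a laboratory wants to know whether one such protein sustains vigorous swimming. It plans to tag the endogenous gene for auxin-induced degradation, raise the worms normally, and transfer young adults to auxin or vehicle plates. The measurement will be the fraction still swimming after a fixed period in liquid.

Data of this kind come from two groups that both carry the tagged protein, so any damage done by the tag is built into the control. Adding GFP makes degradation easy to see, but it can leave enough activity for crawling and too little for sustained swimming. Auxin may then impair crawling while appearing to have no effect on swimming.

Unless the protein must be imaged live, fuse only a linker, a minimal degron and a short epitope such as HA. Identify edited animals with a separate marker and PCR, and establish depletion with an epitope immunoblot time course.

Test the tagged strain and its untagged parent in the swimming assay, with and without auxin, in at least three biological replicates. Let P be the untreated parent's value, and V and I the tagged strain's values with vehicle and auxin. The tagging cost, 1 − V/P, should be near zero, and auxin should not affect the parent. Only then does 1 − I/V fairly measure the requirement.

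Evidence that size is responsible remains limited. Small tags can fail this check, and fluorescent strains that pass need no replacement.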